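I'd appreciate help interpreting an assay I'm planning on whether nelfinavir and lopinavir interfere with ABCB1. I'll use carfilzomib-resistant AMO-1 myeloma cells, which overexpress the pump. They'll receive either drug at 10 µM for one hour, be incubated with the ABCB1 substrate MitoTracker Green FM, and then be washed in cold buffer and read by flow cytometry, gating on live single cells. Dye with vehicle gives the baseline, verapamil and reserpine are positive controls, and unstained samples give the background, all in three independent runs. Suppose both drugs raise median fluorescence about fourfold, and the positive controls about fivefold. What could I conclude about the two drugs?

I'll follow the dye. It diffuses into the cell, where ABCB1 either exports it or misses it, and what escapes export accumulates and fluoresces in mitochondria. The cold wash removes free dye and slows further pumping, so the final signal reflects what was retained.

Could the drugs increase retention at the mitochondria instead? That would require about four times the mitochondrial mass or staining after an hour or so. Such growth is implausible, and this dye depends relatively little on membrane potential, so mitochondrial stress should contribute only modestly. Could the dye enter through damaged membranes, or the drugs themselves fluoresce? The live gate excludes leaky cells, and neither drug is appreciably fluorescent in this channel. Another exporter might contribute, but ABCB1 overexpression and the similar response to both controls make it the likely dominant route.

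I would conclude that nelfinavir and lopinavir at 10 µM both substantially inhibit ABCB1-mediated efflux in these cells, approaching the effect of verapamil and reserpine. I would not translate that into 80% inhibition, since accumulation need not be linear with pump activity. The assay also leaves open whether they compete as substrates or block the pump another way.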